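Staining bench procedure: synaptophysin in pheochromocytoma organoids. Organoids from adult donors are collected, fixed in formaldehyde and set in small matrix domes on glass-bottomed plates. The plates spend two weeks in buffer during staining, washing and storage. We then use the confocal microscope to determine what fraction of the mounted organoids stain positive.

Most people would simply image the domes, and that is correct here. Living pheochromocytoma cultures need whole-well searches because cells can migrate out and form organoids beyond the matrix, leaving a dense cluster inside. These organoids were fixed before mounting, so they can neither migrate nor grow.

1. Acquire a z-stack of each dome, so that deep organoids are included.
2. Set one threshold using a control without primary antibody, to allow for background.
3. Divide positive organoids by all organoids imaged, counting each once because it spans several slices.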